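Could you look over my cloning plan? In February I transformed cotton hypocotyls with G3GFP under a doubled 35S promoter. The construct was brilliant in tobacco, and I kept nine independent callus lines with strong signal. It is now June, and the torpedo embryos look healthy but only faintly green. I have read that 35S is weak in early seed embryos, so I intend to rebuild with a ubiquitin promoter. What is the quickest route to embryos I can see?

Bright callus followed by faint embryos can arise from the fluorescent protein itself. For unknown reasons, G3GFP pales as cotton differentiates, whereas sfGFP and Clover stay bright in an otherwise identical construct. Early zygotic embryos are a poor guide, since doubled 35S can give strong signal in four-month somatic embryos.

1. Keep your promoter and replace G3GFP with sfGFP or Clover. Use tobacco just to verify the clone.
2. Save your nine lines, and check them by PCR and western blot before concluding that they are silenced.
3. Regenerate the old construct, the new one and empty vector together. The ranking is qualitative and from one cultivar, so use several independent lines to guard against insertion effects.
4. Image callus, stage-matched embryos and young organs at one setting. Subtract the empty-vector background and divide old by new. A ratio that declines after differentiation across lines points to G3GFP. Turn to the promoter or tissue if both fade.
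5. Verify that signal follows the transgene in the next generation.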